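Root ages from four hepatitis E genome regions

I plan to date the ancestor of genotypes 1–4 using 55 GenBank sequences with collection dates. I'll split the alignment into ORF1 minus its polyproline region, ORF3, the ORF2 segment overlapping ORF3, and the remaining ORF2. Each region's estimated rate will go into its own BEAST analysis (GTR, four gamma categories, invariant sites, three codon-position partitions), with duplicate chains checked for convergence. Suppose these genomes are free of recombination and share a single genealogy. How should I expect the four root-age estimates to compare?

With one genealogy there is one true root age, so my starting thought is that a slower region should show proportionally less divergence and return the same date. That cancellation requires the rate and the deep branch lengths to be measured equally well, so I need to check what each step does to these sequences.

Splitting the alignment looks harmless, but ORF3 and the overlapping ORF2 segment are almost the same roughly 330 nucleotides. Codon partitioning merely relabels the same three sets of sites. Their agreement would therefore be nearly automatic.

Next I wonder what the site model does to dual-coding sequence. A synonymous change in one frame usually alters the other protein, so many sites are frozen and others can only switch among a few tolerated bases. Gamma rates and invariant sites absorb much of the slowness, but miss those site-specific restrictions. Repeated changes go uncounted and deep branches shrink. The long regions also saturate at synonymous sites, so they are not an unbiased reference.

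Supplying each region's own rate doesn't repair this. Over a few decades, a short, conserved segment accumulates very few changes, and some are mildly deleterious variants that would never persist. Its estimated rate can easily fall less than its deep divergence does. If divergence were a quarter of ORF1's but the rate only half, the root would be half as old. Errors of that size are plausible here, and duplicate chains would converge on them.

I would expect two groups: ORF1 and non-overlapping ORF2 broadly compatible, and the two overlap estimates close to each other but probably substantially younger, although their weak temporal signal makes that direction less certain. I would count the overlap once, test it by date randomisation, carry rate uncertainty into every analysis, and base the date on the long regions, allowing that even these may underestimate it.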